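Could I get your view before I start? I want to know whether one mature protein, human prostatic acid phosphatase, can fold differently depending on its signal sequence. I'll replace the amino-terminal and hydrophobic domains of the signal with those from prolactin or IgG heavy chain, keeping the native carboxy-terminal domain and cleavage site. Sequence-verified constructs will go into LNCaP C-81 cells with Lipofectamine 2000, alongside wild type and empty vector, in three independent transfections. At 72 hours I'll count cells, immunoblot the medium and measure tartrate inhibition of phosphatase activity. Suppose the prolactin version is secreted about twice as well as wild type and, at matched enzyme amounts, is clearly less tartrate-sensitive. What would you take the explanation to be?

My first reading is that the signal sequence changes how the enzyme matures, since doubling secretion shouldn't alter inhibition at matched enzyme amounts. Could signal peptidase be cutting elsewhere, giving you a slightly different protein? A new hydrophobic domain can occasionally shift cleavage, but you've kept the region that chiefly specifies the cut, including the −1 and −3 residues. Any slippage would probably involve just a few terminal residues, and those would then have to alter tartrate binding within the active-site pocket while sparing catalysis. Needing both makes that unlikely. I'd favour the same mature chain adopting a different conformation, through altered folding or glycosylation as it enters the endoplasmic reticulum.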